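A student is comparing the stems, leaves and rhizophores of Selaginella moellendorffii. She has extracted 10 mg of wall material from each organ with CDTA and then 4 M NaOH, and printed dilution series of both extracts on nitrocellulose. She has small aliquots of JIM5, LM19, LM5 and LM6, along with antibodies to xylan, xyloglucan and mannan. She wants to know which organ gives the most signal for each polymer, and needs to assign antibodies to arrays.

Start from what makes a spot. Below saturation, its signal is roughly proportional to the epitope in the wall, multiplied by the fraction released into that extract and the fraction still recognizable on the membrane. A blank CDTA spot can therefore mean either little pectin or little release.

Assigning pectin antibodies only to CDTA assumes that release is high there. That holds for most land plants examined, but spikemoss homogalacturonan, galactan and arabinan come out mainly in NaOH, for unknown reasons.

Now consider recognition. Alkali removes methyl esters, and JIM5 prefers partly esterified homogalacturonan, so one might set that factor to zero. Yet JIM5 can still bind material extracted with 4 M NaOH. With much greater release and continued recognition, the alkali spot carries most of the signal. The procedure follows.

1. Assign JIM5, LM19, LM5 and LM6 to NaOH first, adding CDTA as stocks permit. JIM5 performance after alkali varies between labs, and LM19 reveals unesterified homogalacturonan that it may miss.
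2. Save reagent by running the hemicellulose antibodies on NaOH alone, where nearly all their spikemoss signal lies.
3. Wherever both extracts are probed, take unsaturated spots representing equal starting wall mass and calculate alkali share = NaOH signal / (CDTA signal + NaOH signal). Abandon an extract only if it consistently contributes almost nothing. Because recognition enters the signal, this share is not a mass fraction, and alkali spots cannot report native esterification.
4. Check surprising spots with rising doses of a polymer-specific enzyme beside buffer controls. Real signal should fade.
5. Since release is incomplete, measure sugars in the starting wall, both extracts and the residue before calling any organ poor in pectin. Longer extraction will not solve this, but labeling sections can show what stays behind.

The pattern is semi-quantitative and best supported in one spikemoss species, so paired extracts are a useful check in each organ.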